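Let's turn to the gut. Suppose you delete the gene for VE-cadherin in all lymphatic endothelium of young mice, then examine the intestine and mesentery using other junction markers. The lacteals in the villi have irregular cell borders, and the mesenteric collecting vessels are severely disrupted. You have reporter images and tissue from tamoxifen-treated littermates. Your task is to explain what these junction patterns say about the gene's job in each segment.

Pictures like these can arise by two routes. A lacteal may suffer because it lost the gene, or because the collector it drains into has failed. Your deletion opens both routes, so the tempting conclusion of a local requirement doesn't follow. In young ear skin, collector damage can scramble buttons within a fortnight in capillaries that were never targeted or challenged. That evidence is only pictorial, so we must test the idea in the gut.

How? Find a driver that damages collectors and spares lacteals, and verify it with a reporter in this tissue at this age. Identify vessels anatomically. Measure button length, spacing and orientation against littermate lacteals, because the mutant's spared lacteals are the very thing in question.

If unrecombined lacteals deteriorate, ask whether collectors failed first and whether tracer transport fell. If they stay healthy despite equally severe collector damage, the indirect route loses ground. And to demonstrate a local requirement, delete sparsely or only in lacteals, keeping the collectors sound.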